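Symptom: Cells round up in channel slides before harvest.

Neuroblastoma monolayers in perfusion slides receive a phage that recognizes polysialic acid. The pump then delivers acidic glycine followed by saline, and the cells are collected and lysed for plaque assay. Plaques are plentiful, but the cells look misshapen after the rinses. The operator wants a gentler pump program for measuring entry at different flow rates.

Cause: Low pH is probably harming the cells. It can also leave phage on their membranes, where it is counted as having entered. Weaker acid is unlikely to remove more, and the capsids largely withstand proteases.

Remedy: Release the phage by filling its binding sites with free receptor.

1. Flush twice with medium.
2. Fill the channel with medium containing 1 mg/mL polysialic acid for five minutes at 37 °C in 5% CO₂. Do this three times with fresh solution.
3. Flush five times with PBS, trypsinize briefly, and wash the collected cells twice.
4. Lyse the cells from one channel and leave those from an identically treated channel intact.
5. Titer both, and subtract the intact count from the lysate count at every flow rate.

Verification: The intact count should be a small fraction of the lysate count. Otherwise, add rounds or competitor. Support for this treatment is limited to one phage and cell line, so confirm that a channel loaded at 4 °C, where phage binds without entering, strips to background.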